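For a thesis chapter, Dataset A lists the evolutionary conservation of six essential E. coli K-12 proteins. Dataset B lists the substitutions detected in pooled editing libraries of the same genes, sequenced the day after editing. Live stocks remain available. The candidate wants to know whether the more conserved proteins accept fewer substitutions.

**1. What could distort the correlation?**

Lethal variants may still be detectable. Each gene loses them at its own speed, which exaggerates tolerance unevenly.

**2. How should Dataset B be replaced?**

Passage the stocks for about 15 more generations, sequencing along the way. At a common generation where losses have levelled off in all six, divide remaining substitutions by designed substitutions. Correlate those values with conservation.

**3. Is 15 always enough?**

No, the evidence for it is limited. Plot dropout against generations and continue while any library's curve climbs.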